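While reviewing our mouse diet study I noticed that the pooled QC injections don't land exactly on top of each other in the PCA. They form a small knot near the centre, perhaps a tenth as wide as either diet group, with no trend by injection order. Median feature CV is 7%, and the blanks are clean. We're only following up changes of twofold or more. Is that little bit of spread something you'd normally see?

Yes, that's entirely normal, and your run sounds very good. Pooled QCs never land exactly on top of each other, because injection volume, ionisation and peak integration all vary slightly. A knot a tenth as wide as your diet groups means that analytical noise is small next to the differences between mice, and it belongs near the centre because the pool is roughly an average of your samples.

A median CV of 7% is comfortably inside the 20 to 30% limits commonly applied to individual features in untargeted work, and far too small to account for a twofold change. With clean blanks and no trend by injection order, I wouldn't rerun anything or add drift correction, which can introduce noise when there is no drift to remove.

Go ahead with the diet comparison. As you build the shortlist, the usual steps are enough:

- Keep features with a QC CV below about 20%, or 30% for exploratory work, since a good median can include a few noisy ones.
- Pair your twofold cutoff with a false discovery rate, typically 5%, and account for cage if the mice were group housed.
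- Look at the raw peaks and individual mouse values for your top hits, so that one animal or a poor integration isn't driving the result.
- Group adducts and isotopes before counting hits, and confirm the important identities with MS/MS and standards.

A compound found in only one diet group is diluted in the pool, so inspect it before letting a QC filter discard it.

For the write-up, report the median CV and show the PCA with the QCs left in.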